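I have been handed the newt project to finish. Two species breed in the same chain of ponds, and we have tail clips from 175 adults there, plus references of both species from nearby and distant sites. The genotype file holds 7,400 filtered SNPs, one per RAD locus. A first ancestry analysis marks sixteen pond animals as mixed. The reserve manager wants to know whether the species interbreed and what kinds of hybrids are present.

A small minority of mixed animals makes me ask what the calls rest on. With about ten microsatellites, recurrent mutation can give both species alleles of the same length, and some pure animals carry enough of them by chance to be classed as hybrids. That can produce a whole apparent hybrid zone.

These calls rest on 7,400 SNPs from separate loci. Chance sharing at a few sites cannot move a pure newt a quarter or half of the way toward the other species across that many markers. This is already the kind of data I would use to settle a doubtful call, so I can proceed with the ordinary analysis.

1. I will check read depth, missing data and allele balance, as for any sequencing run, to catch poor or contaminated samples.
2. I will run Structure at K = 2 with the references and record each animal's ancestry proportion and interval.
3. I will plot the principal component separating the species. F1s should lie near the middle, and first backcrosses about halfway between the middle and one parent.
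4. I will select a few hundred of the loci that best separate the references and use them in NewHybrids to assign parental, F1, F2 and backcross classes.
5. I will plot ancestry against heterozygosity at fixed differences. An F1 should be near 0.5 and 1, an F2 near 0.5 and 0.5, and a first backcross near 0.25 or 0.75 with heterozygosity near 0.5.
6. I will tabulate the classes by pond, listing mixed animals that fit none as hybrids of uncertain generation.

If the sixteen pass routine quality control and show these patterns, I will tell the manager that the species interbreed and give the hybrid proportion with a confidence interval. No further genotyping is needed.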